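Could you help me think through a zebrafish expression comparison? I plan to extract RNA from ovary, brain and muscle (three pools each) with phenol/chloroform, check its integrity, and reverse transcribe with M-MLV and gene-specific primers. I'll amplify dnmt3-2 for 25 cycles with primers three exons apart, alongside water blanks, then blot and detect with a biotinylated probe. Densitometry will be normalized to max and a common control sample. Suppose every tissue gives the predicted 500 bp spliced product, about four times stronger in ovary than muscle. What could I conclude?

You could conclude that spliced dnmt3-2 RNA is present in all three tissues and is more abundant in ovary than muscle, by roughly fourfold relative to max, provided the pools agree and the blanks are clean.

Genomic DNA would give a larger product or none with primers three exons apart, and probe hybridization confirms the band's identity. Normalizing to max and the common sample corrects for input and blot-to-blot variation. Endpoint PCR can saturate, but 25 cycles is modest, and saturation of the dnmt3-2 signal would shrink the difference rather than create it. Report the result as a semiquantitative enrichment in ovary, which fits with oocytes storing maternal transcripts.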